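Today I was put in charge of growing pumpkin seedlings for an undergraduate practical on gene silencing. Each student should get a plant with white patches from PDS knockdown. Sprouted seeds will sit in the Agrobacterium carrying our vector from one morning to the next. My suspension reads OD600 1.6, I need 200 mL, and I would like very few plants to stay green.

Making it strong feels safe, but long soaks tend to silence best with fairly few bacteria. Even the usual leaf dose of 1.0 could leave most students holding green plants. I will aim for 0.4, which means 200 × 0.4 / 1.6 = 50 mL of suspension plus 150 mL of buffer. An unassisted soak should be enough. This density can work in pumpkin without necessarily being best, so before term I will try replicate pots across 0.2–1.0, with matching empty-vector controls, and compare surviving bleached plants per seed.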